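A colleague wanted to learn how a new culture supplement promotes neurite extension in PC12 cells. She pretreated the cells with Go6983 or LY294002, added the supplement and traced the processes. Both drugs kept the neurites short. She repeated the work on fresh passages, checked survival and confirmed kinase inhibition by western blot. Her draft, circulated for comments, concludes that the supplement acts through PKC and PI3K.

The work supports a narrower sentence: outgrowth is sensitive to Go6983 and LY294002. PC12 cells can carry functional L-type calcium channels, and both compounds reportedly affect those channels. Her two findings could thus be one finding made twice. Fresh passages would reproduce it, the cells could survive it, and the blots would still show inhibited kinases.

The priority for revision is to challenge each kinase with unrelated chemistry. She should add a structurally distinct PKC inhibitor and wortmannin at up to 1 µM, checking that both remain effective. Neurites grow slowly and wortmannin decays, so it needs replacing, with phospho-Akt checked late in the assay. Normal outgrowth under sustained inhibition would make the corresponding original hit doubtful.

She should also titrate nifedipine and diltiazem, with and without supplement, and ask whether pathway activators alone suffice for outgrowth. If the blockers stop extension, channel knockdown and calcium measurements under the kinase inhibitors should follow, because blockers have off-targets too. Either kinase can return to her conclusion once independent perturbations support it.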